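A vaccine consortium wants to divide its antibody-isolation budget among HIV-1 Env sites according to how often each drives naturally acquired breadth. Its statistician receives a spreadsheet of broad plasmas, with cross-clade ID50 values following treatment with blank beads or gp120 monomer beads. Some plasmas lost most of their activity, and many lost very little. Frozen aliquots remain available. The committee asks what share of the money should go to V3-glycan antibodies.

Begin with what produces a titer drop. Beads remove antibodies that bind recombinant monomer, whereas neutralization reflects binding to viral trimers. An antibody against the V3-glycan/N332 supersite could stay in solution if it prefers trimers or glycans that the monomer lacks, although neither explanation is established.

Let p be the true fraction of N332-dependent plasmas, and let f be the fraction of those that deplete weakly. If only depleted plasmas are considered for N332, the observed fraction is p × (1 − f). The missing p × f is credited elsewhere or left unassigned. With f near one half, which is plausible, the site gets half its proper budget.

Simply doubling the estimate is unsafe, because laboratories' findings range from about half to none. The spreadsheet cannot separate p from f, so a direct measurement is required.

1. Ensure that adsorption involved three or four rounds with each of several gp120s from neutralized strains. Define depletion as blank-bead ID50 divided by gp120-bead ID50 exceeding two.

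2. Let weak depletion count provisionally against the CD4-binding site alone. Do not let strong depletion exclude the apex or interface.

3. Measure p by testing every plasma on single and double supersite glycan knockouts, which allows for use of neighboring glycans. Require titer losses in four or more pseudovirus backgrounds, preferably spanning subtypes. The weakly depleted fraction of these positives is your own f.

4. Measure apex dependence at positions 160, 166, 169 and 171, then try interface mutants for the remainder. Kifunensine effects cannot assign a site.

5. Count gp41 membrane-proximal responses only after peptide competition against HIV-1. Count CD4-binding-site responses only after resurfaced-core competition of neutralization or adsorption blocking by a non-broad antibody to that site.

6. Determine each dominant site from all assays, using median titer loss and the fraction of viruses affected, and favoring consistent knockouts over failed depletion.

The budget share is then the number of N332-dominant plasmas divided by the number with any dominant site. List mixed and unmapped samples separately, and treat the shares as approximate, since mutations can also change Env conformation.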